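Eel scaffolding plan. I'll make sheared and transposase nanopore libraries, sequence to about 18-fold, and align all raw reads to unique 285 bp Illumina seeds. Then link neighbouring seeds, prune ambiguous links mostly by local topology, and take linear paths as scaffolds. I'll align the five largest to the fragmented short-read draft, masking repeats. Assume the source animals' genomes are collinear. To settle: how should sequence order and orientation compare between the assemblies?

If the genomes are collinear, any disagreement has to come from assembly or alignment, so I want to know how often a false join could survive.

Chimeric reads are my first concern, particularly from ligation in the sheared libraries. An eel genome of roughly 0.9 Gbp at 18-fold gives about 16 Gbp, or around two million reads if they average 8 kb. If roughly 1% are chimeric, I get 20,000 false junctions, which sounds alarming. However, each joins an essentially random pair of positions and appears once, whereas a true adjacency should be supported by perhaps ten reads after alignment losses. A chimera also creates a branch between two otherwise continuous paths, which is just what local pruning can recognise. To survive, it would generally need the true links to be missing at both ends, and that should be rare at this depth.

Next I wonder about repeats that slip through as supposedly unique seeds, because these produce recurring false links. They also give a seed too many neighbours, so they should be conspicuous. With seeds on the order of a kilobase apart and reads spanning several, I can usually bypass them. Where the reads run out, removing ambiguous links mostly costs contiguity. The five largest scaffolds could contain an occasional wrong choice, but disrupting the overall pattern would require errors every few hundred kilobases, which seems unlikely.

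I therefore expect order and orientation to agree, with each draft contig or scaffold aligning along a continuous diagonal and many of them tiling each long scaffold. Whole draft pieces may appear reversed because their strand is arbitrary, and masking will leave gaps. The comparison confirms structure within draft pieces, but cannot verify joins between them. I would check any isolated discordance against spanning reads, since either assembly could be responsible.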